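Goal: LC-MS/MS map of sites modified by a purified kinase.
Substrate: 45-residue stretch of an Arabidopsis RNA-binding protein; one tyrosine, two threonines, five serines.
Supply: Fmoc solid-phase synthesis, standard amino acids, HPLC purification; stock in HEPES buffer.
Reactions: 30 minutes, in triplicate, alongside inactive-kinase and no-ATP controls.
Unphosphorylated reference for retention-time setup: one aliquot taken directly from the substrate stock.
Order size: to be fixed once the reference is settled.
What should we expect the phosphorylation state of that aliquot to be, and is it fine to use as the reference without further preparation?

Fmoc synthesis builds the chain from the residues supplied to it, and here those are standard amino acids. The tyrosine, two threonines and five serines carry protecting groups during assembly and emerge from cleavage as free hydroxyls. Putting a phosphate on any of them would require a phosphorylated building block or a deliberate phosphorylation step, and neither is part of this order. Whatever modifications the protein carries in Arabidopsis are not conveyed by its sequence alone, and there is no expression host whose kinases could act on it.

Nothing afterwards changes that. HPLC purification adds no phosphate, and HEPES is not a phosphoryl donor. Because the aliquot comes directly from the stock, it has met neither the kinase nor ATP. Phosphatase treatment would therefore have nothing to remove, while adding an enzyme, a cleanup step and an opportunity to lose material.

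A 45-residue synthesis can leave deletion products or incompletely deprotected chains, but purification reduces these, and their masses generally distinguish them from the intended peptide and its phosphorylated forms, which gain 79.966 Da per site. They do not make the main species phosphorylated. HEPES can suppress ionization, but it elutes early in reversed-phase chromatography, well ahead of where a peptide this long would normally appear. Any retention shift or background caused by the reaction mixture will be visible in the no-ATP and inactive-kinase controls, so the stock aliquot need not reproduce that matrix to serve for initial setup.

Expect the aliquot to be unphosphorylated at all eight positions, and use it as the reference with no preparation beyond normal dilution for injection. The order can be sized for the triplicate reactions, their controls and the reference injections, with the usual handling margin.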